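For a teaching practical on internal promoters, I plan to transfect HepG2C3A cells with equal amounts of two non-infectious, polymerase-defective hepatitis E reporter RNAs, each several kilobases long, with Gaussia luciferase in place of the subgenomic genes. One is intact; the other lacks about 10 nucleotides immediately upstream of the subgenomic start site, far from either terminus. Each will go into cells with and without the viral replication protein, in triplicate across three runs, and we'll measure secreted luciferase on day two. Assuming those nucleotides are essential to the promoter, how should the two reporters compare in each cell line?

Neither input RNA can copy itself, and ribosomes entering at its 5′ end should rarely reach the distant luciferase gene. Strong expression requires the supplied replication protein to make a negative strand and then transcribe subgenomic RNA from it. That RNA is translated, and the secreted enzyme accumulates stably in the medium.

The deletion could mislead if it also impaired RNA delivery, survival or copying. Ten internal nucleotides out of several thousand should barely affect delivery or stability, and the terminal replication signals remain intact. Any local effect on copying would only reinforce the expected loss.

Luciferase could also arise from broken transcripts or rare internal initiation. This background should be similar for both reporters and would obscure the comparison only if it approached the output of subgenomic transcription, which is unlikely with working complementation. The cells without replication protein measure it directly.

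In cells with the replication protein, the intact reporter should therefore give a strong day-two signal, while the deletion reporter stays at or near background. In cells without it, both should give similarly low signals, possibly somewhat above untransfected medium.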